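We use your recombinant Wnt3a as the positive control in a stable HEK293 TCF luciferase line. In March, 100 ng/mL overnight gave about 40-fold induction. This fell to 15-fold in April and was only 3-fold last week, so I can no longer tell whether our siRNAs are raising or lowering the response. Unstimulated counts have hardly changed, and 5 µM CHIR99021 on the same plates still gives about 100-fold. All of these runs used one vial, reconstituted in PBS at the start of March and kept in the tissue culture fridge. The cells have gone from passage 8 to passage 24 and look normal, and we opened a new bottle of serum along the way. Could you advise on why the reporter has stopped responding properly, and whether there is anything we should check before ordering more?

The most likely cause is that the Wnt3a has lost activity in the fridge. Your 100-fold CHIR99021 response and steady baseline show that the reporter and downstream pathway still work. Wnt3a is lipid-modified and tends to aggregate and stick to plastic, especially in PBS without carrier, so a progressive decline over this period fits well.

CHIR99021 acts below the receptors, however, so it doesn't exclude two less likely causes. The cells may have become less responsive to ligand by passage 24, or the new serum may support Wnt activity less well, particularly if it is a different lot.

You can check both on one plate before ordering. Thaw early-passage cells and compare them with your current culture, in old and new serum if you have both, using 0, 30, 100 and 300 ng/mL Wnt3a plus the CHIR99021 control. A weak Wnt3a response throughout points to the vial. If younger cells or the old serum restore it, switch to those cells or test another serum lot. If you have no early cells or time is short, order one vial and compare it directly with the old one.

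Reconstitute the replacement at the datasheet concentration in sterile PBS with at least 0.1% BSA, without vortexing. Freeze single-use aliquots in low-binding tubes at -80°C, and dilute into medium just before use. If fresh protein also fails on early-passage cells, send us the lot number and raw counts so we can investigate.

Please repeat the siRNA comparisons from the weak runs. A Wnt3a dose near half-maximal on a fresh titration will let you see both increases and decreases.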